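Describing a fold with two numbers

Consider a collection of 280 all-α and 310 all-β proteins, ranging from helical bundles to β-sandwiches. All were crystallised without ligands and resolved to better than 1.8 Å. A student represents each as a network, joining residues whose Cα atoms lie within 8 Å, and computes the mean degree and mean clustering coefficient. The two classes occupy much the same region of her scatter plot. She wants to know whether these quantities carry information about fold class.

They do, but the linking distance hides it. It is tempting to blame the averages for ignoring how far apart residues lie in sequence. Yet the same averages separate the classes near 5.5 Å. The likely reason is that contacts two and three residues apart then form triangles in helices, whereas sheets have few. At 8 Å both have many, and at 5.0 Å both shrink to nearly bare chains.

The student should therefore treat distance as a variable:

1. Construct networks across 5.0–8.5 Å, most densely between 5 and 6 Å, with sequence neighbours included.
2. Obtain k = 2E/N from the E links and N residues.
3. Obtain C by averaging 2t/[d(d−1)] over residues, where d counts neighbours and t counts the links between them.
4. Fit class on k and C by logistic regression at each distance, selecting the distance from training proteins alone.
5. Report each class's accuracy on unseen families and the width of the useful window.

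The result applies to these two classes only, since mixed folds overlap both.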